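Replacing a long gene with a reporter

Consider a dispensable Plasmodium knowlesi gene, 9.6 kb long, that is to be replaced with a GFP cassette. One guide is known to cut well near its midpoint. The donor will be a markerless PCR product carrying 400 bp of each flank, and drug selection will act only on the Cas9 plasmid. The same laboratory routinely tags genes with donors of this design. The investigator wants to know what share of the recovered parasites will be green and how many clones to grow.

Extend both homology arms to at least 800 bp and keep the single guide. Beside a cut, 400 bp works almost as well as 800 bp, so experience with tagging conceals the difference. Here each arm lies 4.8 kb away. Expect roughly one survivor in seven to be edited with the shorter arms, and about half with the longer ones.

Experience in other organisms might suggest a second guide, but editing in P. knowlesi declines only gradually with distance. The likely reason is that Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die.

Fuse the arms to the cassette one at a time with nested primers, keeping the product to about 6 kb or less. Allow two to three weeks for recovery, then measure the green fraction, p. Screening ln(0.05)/ln(1 − p) clones gives a 95% chance of at least one positive, and 8-12 should leave spares. Confirm both junctions and loss of the gene.

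These estimates rest on little evidence and stop at 5 kb, so let your measured fraction decide the final screen.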